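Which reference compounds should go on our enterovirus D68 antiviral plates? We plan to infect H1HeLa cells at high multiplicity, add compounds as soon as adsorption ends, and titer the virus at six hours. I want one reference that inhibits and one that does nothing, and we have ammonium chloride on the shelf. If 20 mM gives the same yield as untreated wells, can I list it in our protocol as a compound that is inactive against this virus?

Test a three-hour addition before you assign ammonium chloride a role, and write the addition time beside whatever label it gets. In a single cycle of enterovirus D68 in H1HeLa cells, 20 mM present from the end of adsorption delays growth by about an hour but leaves final titer and viral RNA normal. The same dose first added at three hours sharply lowers titer and reduces RNA. Your "inactive" reference is a strong inhibitor on another schedule, and extra replicates of your planned plate would never show that.

Set up the comparison this way:

1. Infect parallel cultures at high multiplicity, and count time from the end of adsorption.
2. Give one set 20 mM ammonium chloride immediately.
3. Give a second set its first exposure to 20 mM at three hours. This is the middle of the exponential rise, which runs from about two to four hours. Keep to that time, because addition at four or five hours has no clear effect on viral RNA.
4. Pair each set with drug-free cultures that receive the same medium changes at the same times.
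5. Leave the drug on, harvest everything at six hours, and divide each treated titer by that of its own control.

A smaller fraction in the three-hour set confirms that the schedule matters in your hands.

You may wonder why a shorter exposure should do more. The cause isn't established. Cells might compensate during long treatment, or sudden addition might deliver a nonspecific shock from which only the early cultures have time to recover. Your labeling decision is the same either way, since it rests on what each schedule does to yield.

Leave "inactive against this virus" out of the protocol. Enter the compound as giving normal final yield when present from the end of adsorption and reduced yield when first added at three hours.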